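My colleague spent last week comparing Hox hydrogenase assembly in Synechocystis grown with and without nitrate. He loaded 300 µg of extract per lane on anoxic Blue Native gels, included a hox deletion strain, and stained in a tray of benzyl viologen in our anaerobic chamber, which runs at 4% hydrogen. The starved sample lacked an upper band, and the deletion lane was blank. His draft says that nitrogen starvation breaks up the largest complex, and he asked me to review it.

The loading and control are sound, but the tray cannot support that conclusion. Chamber gas supplies only about 30 µM dissolved hydrogen, against 0.8 mM from the pure gas. Hydrogen is the substrate and also helps reactivate oxidized enzyme, and complexes differ in how much they need. His upper complex could be intact but unstained, and both lanes could be missing a major form.

I recommended repeating the run in duplicate. He should seal one gel inside the chamber in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen, then flush it with 100% hydrogen at a safely vented station. It should stay under that gas, photographed unopened, until no new bands appear. The other gel gets chamber gas, with load, dye and time matched. That comparison matters because the evidence for this effect is qualitative and limited to one enzyme.

He should list active forms from the pure hydrogen gel. If the band is still missing, he should slice the lanes and check by mass spectrometry that the subunits actually shift before claiming disassembly.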